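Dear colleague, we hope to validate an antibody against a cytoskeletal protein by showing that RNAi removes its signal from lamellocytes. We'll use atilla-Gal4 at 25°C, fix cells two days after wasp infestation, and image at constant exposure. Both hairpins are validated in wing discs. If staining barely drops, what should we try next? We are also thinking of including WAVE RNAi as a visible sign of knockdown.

Ineffective hairpins would be most people's first suspect, but yours are already validated.

I would think about the fact that you are shutting off production shortly before measuring what remains. An antibody sees old molecules as readily as new ones, so even good silencing can leave a strong signal. With atilla-Gal4 starting only as lamellocytes differentiate, earlier protein probably hasn't long enough to clear. You might blame nonspecific binding and throw away a good antibody.

Try Tep4-Gal4 next, still at 25°C. People think of it as a progenitor line, yet it also works in lamellocytes, where its reporter signal is stronger than that of atilla-Gal4. It depletes Frl and WAVE there while sparing plasmatocytes, though your target will need its own test. If the antibody is specific and depletion succeeds, lamellocytes should go dim while neighboring plasmatocytes that express the protein stay bright.

For your visible sign, don't rely on WAVE or Arp2/3, whose loss leaves lamellocytes looking normal. Include frl, Rac2 or Cdc42 RNAi and look for stellate cells before passing judgment on the antibody.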